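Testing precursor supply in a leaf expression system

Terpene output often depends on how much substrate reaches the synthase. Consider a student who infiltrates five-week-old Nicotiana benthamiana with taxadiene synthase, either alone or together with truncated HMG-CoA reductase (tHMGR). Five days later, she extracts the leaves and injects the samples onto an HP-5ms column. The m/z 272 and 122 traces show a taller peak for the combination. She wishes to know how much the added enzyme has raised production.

Taxadiene may not have risen at all. Leaves overexpressing HMG-CoA reductase, particularly tHMGR, accumulate an unidentified compound of their own that emerges about six seconds earlier and likewise yields m/z 272, 257, 122 and 107. Replication merely reproduces the error. The decisive control is tHMGR with the synthase omitted, since a peak that persists there is not the synthase's product. Full scans expose the impostor through its extra ions at 218, 203, 175 and 147. The student should adjust the oven program until the compounds separate, and only then compare taxadiene areas.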